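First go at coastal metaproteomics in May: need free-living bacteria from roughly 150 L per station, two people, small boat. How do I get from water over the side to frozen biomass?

I'd pump through inline prefilters onto 142 mm membranes and freeze those on board. Use a battery-powered peristaltic or diaphragm pump, with weighted, acid-washed tubing held clear of the hull and exhaust.

- Screen the intake at 200 µm, then pass the water through a 3 µm track-etched prefilter and onto 0.2 µm PES. If May blooms clog it, add a coarse cartridge ahead of it, starting with 35 µm pleated polypropylene. Fibrous cartridges rated as coarse as 20 µm, even pleated ones, can trap a third or more of 1 µm cells within their thickness.
- Flush with site water, bleed the air and keep pressure below about 10 psi. Measure the filtrate volume.
- Run two or three holders in parallel. Budget roughly 20 to 50 L per membrane and one to two hours per station, swapping filters when flow drops sharply.
- Pump the membranes just dry, fold them inward with clean forceps and put them in labelled cryobags in a charged dry shipper. Dry ice also works. Store at -80 °C.

Have one person run the pump while the other handles filters and records. Take a field blank, plus a filter for DNA at every station, because a matched metagenome greatly improves protein identification.

If deck space is too tight, carry shaded, cool carboys to shore and filter immediately. Tangential flow concentration followed by centrifugation suits you better if you need a pellet, but handling gives the proteome longer to change. Do a trial at the dock first to learn your clogging volume and protein yield. Count bacteria before and after any cartridge too, since losses vary with product and loading.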